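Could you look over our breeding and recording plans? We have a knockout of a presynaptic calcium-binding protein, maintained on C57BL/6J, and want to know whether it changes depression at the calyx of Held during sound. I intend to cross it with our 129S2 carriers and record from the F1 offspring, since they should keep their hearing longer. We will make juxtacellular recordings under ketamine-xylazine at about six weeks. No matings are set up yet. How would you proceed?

Keep the knockout on pure C57BL/6J and breed littermate controls there. In the F1 you propose, principal neurons fire about twice as fast in silence, and sound produces very little additional depression. The ongoing activity has probably depressed the synapses already, leaving your mutation little to alter. The strain evidence is thin and that explanation is inferred, so treat your first controls as a check.

Six weeks sits comfortably within the useful window of 30–60 days, when C57BL/6J hearing can still be normal. Verify it with auditory brainstem responses, including 32 kHz.

Record spontaneous firing in every neuron. Those below 20 Hz will tell you most, and they make up only a third to a half of cells. If you need twelve per genotype, budget for 24–36 recordings in each.

Present 400 ms broadband bursts at 80 dB SPL, which should sustain firing near 150 Hz. Follow each with a second burst after 40–1280 ms, within a 4 s sweep.

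Take the maximum rate of rise of the extracellular EPSP as synaptic strength, because the spike obscures its peak. Divide the average in the first burst's final 50 ms by the average before sound. For recovery, fit an exponential to strength at the second burst's onset against the gap.

Plot the depression ratio against spontaneous rate, then compare knockouts with controls separately below and above 20 Hz. Combining all cells could hide something like half of a difference present in the quiet ones.

Your quiet wild-type cells should settle near 60% of baseline, and wild-type recovery should have a time constant of around 200 ms. Finally, make sure both genotypes have similar spontaneous and evoked rates. A knockout that simply fires faster at rest can appear to depress less even if its terminals work normally.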